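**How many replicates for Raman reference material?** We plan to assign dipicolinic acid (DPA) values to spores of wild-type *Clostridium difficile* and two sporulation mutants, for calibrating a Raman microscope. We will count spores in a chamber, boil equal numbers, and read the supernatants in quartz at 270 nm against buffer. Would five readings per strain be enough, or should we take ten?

**Best answer.** Unequal loading is the obvious concern, but your chamber counts cover that. I would question treating everything that responds at one wavelength as one substance. Other materials contribute, unequally between samples, and averaging preserves their contribution. In lamp-lit brain slices, a reputedly stable voltage indicator can seem to fade quickly, possibly because the tissue's own fading glow is counted with it.

Your extracts can contain nucleotides and proteins that absorb at 270 nm, so you could assign a generous DPA value to nearly empty spores and miscalibrate the microscope.

Spores with negligible DPA can give high A270 without being boiled, so even ten readings matching wild type would not establish normal content. Spend the effort on three independent preparations per strain. Split each into two 1 ml aliquots of about 2 × 10^7 spores, boil one for an hour, and hold the other at 37°C. Pellet, and subtract the unboiled reading from the boiled one. Assay both supernatants by terbium fluorescence, and take your reference values from that difference, provided that spiked DPA is recovered.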